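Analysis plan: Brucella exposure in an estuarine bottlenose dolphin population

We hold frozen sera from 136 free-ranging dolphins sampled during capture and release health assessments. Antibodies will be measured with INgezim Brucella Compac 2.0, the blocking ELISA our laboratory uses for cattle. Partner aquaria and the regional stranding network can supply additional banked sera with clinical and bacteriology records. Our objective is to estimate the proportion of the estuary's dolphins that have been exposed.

The usual approach is to keep the livestock dilution because the assay needs no species-specific conjugate, but this inflates seroprevalence in dolphins. Anything that hinders the kit's antibody registers as inhibition, and concentrated serum probably adds nonspecific or cross-reactive blocking. At 1:5, roughly a fifth to a quarter of unexposed dolphins may read positive, and at 1:10 several percent still may.

We will therefore use a final dilution of 1:20, made with 5 µL serum and 95 µL diluent per well, and retain the 40% cut-off. Going to 1:40 risks losing infected animals. Before testing the survey sera, we will verify this setting.

1. Positive references will come from culture-confirmed dolphins. Several dozen negative references will come from aquarium dolphins with no wild contact, no compatible clinical history and previous negative serology. Stranded animals of unknown status will not count as negatives.
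2. Both panels will be run in duplicate at 1:5, 1:10, 1:20 and 1:40.
3. Percent inhibition will be calculated as 100 × (1 − sample optical density / negative control optical density) and plotted by panel and dilution.
4. Of the dilutions producing no false positives, we will adopt the one detecting the most confirmed positives.
5. We will check that choice on independent reference sera, if available, and give confidence intervals for sensitivity, specificity and seroprevalence.

A negative Rose Bengal result will not overturn an ELISA positive, because that test can miss infected dolphins. Seropositivity will be described as exposure. Infection will require confirmation by culture and PCR, with priority given to cerebrum and cerebrospinal fluid from any recovered carcasses.

The dilution will be reported as provisional. Its support rests on few infected animals, all stranded striped dolphins, and it lacks independent validation. Weak or early responses in our live population may be missed.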